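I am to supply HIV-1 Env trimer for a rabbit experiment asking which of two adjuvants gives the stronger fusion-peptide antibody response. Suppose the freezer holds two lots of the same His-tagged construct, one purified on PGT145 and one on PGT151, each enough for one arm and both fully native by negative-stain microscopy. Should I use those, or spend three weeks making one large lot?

Most people would give each arm one freezer lot, since the micrographs match. But the purifying antibody can change binding at distant epitopes without any visible change in shape. With CZA97.012 SOSIP.664, PGT145 material binds less fusion-peptide antibody than PGT151 material does. I can't assume that direction for our construct, or that rabbit responses would follow it. Still, with one lot per arm, I could never separate adjuvant from column.

So I need one column, and I need to pick it. I'll divide a small harvest between the two, keeping elution and size exclusion the same. Then I'll capture equal amounts by the tag and run replicate ELISA titrations of our fusion-peptide antibodies, PGT145 and PGT151. Any gap has to hold up in a second harvest and by surface plasmon resonance.

If the curves agree, yield and cost decide. If they don't, I'll take whichever column better preserves fusion-peptide binding. Either way, I'll spend the three weeks and supply both arms from one lot.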